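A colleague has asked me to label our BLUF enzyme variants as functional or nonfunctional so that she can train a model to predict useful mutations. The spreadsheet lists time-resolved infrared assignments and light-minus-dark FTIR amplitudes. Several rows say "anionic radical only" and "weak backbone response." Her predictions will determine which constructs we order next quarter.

I will leave those rows unlabeled for now, or her model could learn to reject enzymes with essentially normal efficiency. The two columns only seem to confirm each other. One may miss inefficient activation that builds up under prolonged light, and the other cancels protein already switched on in darkness. I cannot tell how often that happens.

Labels must come from substrate titrations under continuous illumination, with dark rates and wild type alongside. I will assay every row, starting with those whose visible absorption shifts even slightly redward under the lamp.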